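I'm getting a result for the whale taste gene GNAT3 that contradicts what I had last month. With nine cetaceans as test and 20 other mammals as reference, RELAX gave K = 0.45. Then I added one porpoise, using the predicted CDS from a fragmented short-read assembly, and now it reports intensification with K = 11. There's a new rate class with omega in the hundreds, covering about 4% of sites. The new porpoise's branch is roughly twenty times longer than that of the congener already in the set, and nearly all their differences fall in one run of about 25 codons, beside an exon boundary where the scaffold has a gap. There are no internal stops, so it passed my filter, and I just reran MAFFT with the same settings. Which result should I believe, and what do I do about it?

Believe the earlier K = 0.45, subject to its own p-value. The new result is almost certainly an annotation artefact: the predictor probably substituted intronic or other wrong sequence for exon missing in the gap. That can preserve the reading frame, and RELAX fits the mismatches with an extreme omega class that drives K upwards.

1. Replace those 25 or so codons, plus a few on either side, with Ns in the new porpoise only. Realign by codon or translated protein and rerun. Its branch should shrink, the extreme class should vanish and K should return to roughly its old value.
2. To recover the real sequence, map the raw reads to the congener's gene, or align the congener's protein to the scaffold with miniprot or Exonerate. If the exon falls in the gap and no reads cover it, leave it as missing data.
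3. If the branch stays long, drop that porpoise, since its congener already represents the lineage. Report the masking or exclusion in your methods.

Screen the other predicted sequences with HmmCleaner or a sliding window of divergence, too. Predictors can also skip real frameshifts and stops, which matters for cetacean taste genes, so check the genomic sequence before calling any copy intact.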